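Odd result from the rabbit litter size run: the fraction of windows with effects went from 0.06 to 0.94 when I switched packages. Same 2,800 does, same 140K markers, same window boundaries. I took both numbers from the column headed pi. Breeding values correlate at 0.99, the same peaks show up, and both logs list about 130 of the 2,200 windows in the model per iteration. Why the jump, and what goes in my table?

The two packages almost certainly define pi in opposite ways. The first reports the proportion of windows with an effect, and the second reports the proportion with no effect. Both conventions are common. Your logs show that the fits agree, since 130 out of 2,200 is 0.059, and one minus 0.94 is 0.06. If 94% really had effects, you would see about 2,070 windows in the model per iteration.

Put 0.06 in the table for both packages, and label it "proportion of windows with nonzero effects" rather than pi. Add each run's 95% credible interval from the samples after burn-in. For the second package, subtract each limit from one and swap their order, so an interval of 0.92 to 0.96, for example, would become 0.04 to 0.08. Confirm the definition in its manual and note the conversion and software versions in a footnote.

Nothing needs rerunning. Just check that pi was estimated in both runs, because a fixed value should be reported as a model setting, and remember the reversed convention whenever you copy starting values or priors between the packages.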